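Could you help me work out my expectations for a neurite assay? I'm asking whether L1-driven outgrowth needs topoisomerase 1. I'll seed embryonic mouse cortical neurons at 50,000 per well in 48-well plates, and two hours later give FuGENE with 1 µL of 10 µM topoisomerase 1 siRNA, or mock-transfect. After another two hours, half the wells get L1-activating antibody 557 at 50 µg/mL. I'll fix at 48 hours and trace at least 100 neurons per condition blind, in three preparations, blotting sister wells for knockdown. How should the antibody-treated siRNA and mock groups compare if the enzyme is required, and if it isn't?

I picture a freshly dissociated neuron, barely attached when the transfection mix arrives. Two hours later it meets the antibody with essentially all its topoisomerase 1 intact. The message falls over roughly a day, and the protein follows. Early sprouting therefore escapes knockdown, but much of the elongation comes on the second day, when depletion can matter. I expect this lag to soften an effect, and the final blot to overstate the depletion experienced during growth.

Could the siRNA itself stunt the neuron? Ten picomoles in roughly 250 µL is about 40 nM, an ordinary dose, and mock cells also experience FuGENE. Stress would have to remove the antibody response selectively to fool me, whereas general sickness should also shorten neurites in my unstimulated siRNA wells. I consider that unlikely, though a non-targeting duplex would check it.

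If the enzyme is required and knockdown is substantial, I expect antibody-treated siRNA neurons to have shorter neurites than antibody-treated mock neurons, falling towards the unstimulated length, probably incompletely, with basal growth largely preserved. If it isn't required, both should show a similar gain over their own unstimulated controls. I would trust that negative result only with strong knockdown, ideally already evident at 24 hours.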